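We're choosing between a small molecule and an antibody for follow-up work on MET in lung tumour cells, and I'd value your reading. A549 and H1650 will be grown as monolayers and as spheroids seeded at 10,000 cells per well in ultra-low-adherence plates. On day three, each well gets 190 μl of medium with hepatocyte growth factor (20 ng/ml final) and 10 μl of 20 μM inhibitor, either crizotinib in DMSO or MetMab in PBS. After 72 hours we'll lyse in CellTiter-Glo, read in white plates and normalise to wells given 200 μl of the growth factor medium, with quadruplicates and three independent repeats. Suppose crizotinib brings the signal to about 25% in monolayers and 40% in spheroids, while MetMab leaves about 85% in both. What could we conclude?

Adding 10 μl of 20 μM inhibitor to 190 μl gives 1 μM drug, but also makes the stock solvent 5% of the well. As described, the crizotinib wells therefore contain 5% DMSO, roughly 0.7 M, while the reference wells contain none. Most cell lines tolerate roughly 0.1 to 0.5%. At 5% for 72 hours, DMSO disturbs membranes, arrests growth and commonly kills cells, so it could readily account for the entire 60 to 75% loss of ATP signal. It also penetrates spheroids easily. Their higher relative signal could simply reflect slower growth of the untreated spheroids, which makes arrest look less severe.

The antibody wells instead receive 5% PBS, a trivial dilution of the medium, and roughly 0.1 mg/ml protein. That is small beside the several mg/ml in typical serum-containing medium, so a nonspecific protein effect is unlikely to matter, provided the stock is preservative-free. The two inhibitors are thus being compared against very different solvent backgrounds.

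Even with the solvent corrected, 1 μM crizotinib is well above the concentration needed to inhibit MET and can affect other kinases. A549 is KRAS-mutant and H1650 is EGFR-mutant, and neither is typically dependent on MET. MetMab's modest 15% reduction could therefore be close to the true effect of blocking the added growth factor.

These results would not show that crizotinib is the better MET inhibitor or that spheroids resist it. The likeliest cause of most of the gap is DMSO toxicity, and 5% DMSO alone would probably reproduce much of it. Before choosing, the experiment should be repeated with a 10 mM crizotinib stock diluted to 20 μM in medium, giving 0.01% final DMSO, and each agent normalised to its matched vehicle. Wells without growth factor and a phospho-MET blot would then show whether any remaining inhibition tracks MET blockade.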